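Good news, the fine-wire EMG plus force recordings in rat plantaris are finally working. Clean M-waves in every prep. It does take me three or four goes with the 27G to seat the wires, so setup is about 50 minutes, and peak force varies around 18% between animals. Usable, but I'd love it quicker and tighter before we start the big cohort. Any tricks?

The best gain is probably getting the wires in on one pass. Three or four 27G tracks can injure a muscle as small as plantaris, and a clean M-wave does not exclude that, so the repeats may be costing you both time and consistency. Long needle tracks in a small muscle can cost far more force than their width suggests, probably because they cross many oblique fibers. Short tracks in plantaris may cost less, so measure it as described below.

1. Preload both wires into one needle, with 1 to 2 mm hooks and staggered bare tips so they cannot short. Try a 30G if the wire fits, though even that can reduce force, and prepare and continuity test a batch beforehand.
2. Expose the belly clearly, hold it under light tension and enter at a shallow angle along the fibers under magnification, keeping the track short. Use the same landmark and a depth mark each time.
3. Steady the wires as you withdraw the needle, then leave a slack loop anchored nearby so contractions cannot pull them out.
4. If you only need M-waves, try epimysial wires or a small patch with fixed spacing. This avoids penetration altogether, although you should check for crosstalk from neighboring muscles. Keep intramuscular wires if you need their selectivity.
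5. Set optimal length after placing the electrodes, confirm supramaximal stimulation, clamp the knee rigidly and keep the tendon linkage short and aligned. Hold the muscle itself at 35 to 37°C and rest it about two minutes between tetani.
6. Normalize force to muscle mass or physiological cross-sectional area. If your 18% is raw force, some is simply animal size, which you can check in your existing data.

In the next three or four preps, measure tetanic force before and after wire placement and log the number of passes. Use 100 to 200 Hz, because twitches can look normal despite needle damage. A repeatable drop of more than about 5% points to insertion and would make me switch to epimysial recording. If force holds, concentrate on length, temperature and fixation.

An afternoon practicing on cadaver legs is worthwhile before you lock the protocol. Around 10% variation in normalized force is a reasonable target, but size the cohort on 18% until you have shown an improvement.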